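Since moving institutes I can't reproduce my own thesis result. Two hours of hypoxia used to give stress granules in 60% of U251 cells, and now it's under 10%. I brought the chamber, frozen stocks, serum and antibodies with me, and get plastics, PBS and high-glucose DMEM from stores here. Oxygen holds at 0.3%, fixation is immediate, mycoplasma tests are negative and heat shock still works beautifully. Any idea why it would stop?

My best bet is sodium pyruvate in the new DMEM. High-glucose DMEM comes with or without it, typically at 1 mM, and it can prevent granules from forming after brief hypoxia. Compare your old and new catalogue numbers. Heat shock shows that the cells and staining work, but not that the medium permits a hypoxic response.

I'd work through the possibilities in this order:

1. The medium may differ. If it contains pyruvate, rinse and switch to pyruvate-free, high-glucose DMEM with glutamine and your usual serum about an hour before hypoxia. Compare glucose and glutamine too. If those differ, order the exact product you used before, and grow the cells in it for two or three passages.
2. The cells may be better fed. Match your old confluence and time since the last medium change, because dense cultures in spent medium are easier to stress.
3. The cells may be reaching hypoxia later. A gas reading of 0.3% doesn't tell you the level at the monolayer, and different dishes can change medium depth. Match your old depth and equilibrate the medium overnight in hypoxia.

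How much pyruvate blocks the response is uncertain, so for a quick test, run your current DMEM, pyruvate-free DMEM and the latter with 1 mM pyruvate added back side by side for two hours, each with a control in air. If granules return without pyruvate and disappear with the add-back, you have your explanation. If not, try 4.5, 1 and 0 g/L glucose for two and four hours, again with air controls, since starvation alone can induce granules. Otherwise, check HIF-1α, extend the time course to eight hours, and ask your old lab for some medium and dishes to swap in individually.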